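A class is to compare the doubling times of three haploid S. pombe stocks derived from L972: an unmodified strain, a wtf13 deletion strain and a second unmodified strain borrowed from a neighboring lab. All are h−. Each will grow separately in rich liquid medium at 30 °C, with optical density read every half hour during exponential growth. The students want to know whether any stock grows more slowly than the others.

Question 1: When does an unnoticed wtf18 variant mislead an experiment?

It misleads in crosses testing wtf13 drive. The antidote-only allele wtf18-2, carried by both parents, reduces transmission from nearly nine tenths to about half, so those parents need sequencing and the allele needs deleting.

Question 2: Does that apply to these cultures?

No. These haploids divide without mating or sporulating, so there is no spore killing to suppress.

Question 3: How should the class proceed?

Fit the natural log of optical density against time, divide ln 2 by the slope, and compare doubling times across replicate cultures as usual.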